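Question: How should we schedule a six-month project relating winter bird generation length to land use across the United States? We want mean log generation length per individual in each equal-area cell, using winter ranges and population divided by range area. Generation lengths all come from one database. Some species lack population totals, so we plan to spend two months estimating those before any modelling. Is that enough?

Best answer: Reconciling trait definitions is the usual time sink, but your single database spares you that.

Those two months, however, go to refining an adjustment that you haven't shown you need. Weighting removes bias only when commonness goes with the trait, whereas inaccurate weights add noise regardless. In North American winter birds, local abundance is nearly unrelated to generation length, and range-wide densities probably emphasise the wrong species. You could spend a third of the project blurring the map, and then miss a real land-use association.

Schedule an equally weighted map first, as that usually matches count-based means at least as well. Sum log generation length over each cell's species and divide by their number, which needs no population totals. Next, regress mapped values on effort-corrected, count-weighted means at widely spaced, held-out sites. Do this under both weightings, using only species that already have totals, and inspect R² and slope. Book the two months only if population weights come out ahead.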